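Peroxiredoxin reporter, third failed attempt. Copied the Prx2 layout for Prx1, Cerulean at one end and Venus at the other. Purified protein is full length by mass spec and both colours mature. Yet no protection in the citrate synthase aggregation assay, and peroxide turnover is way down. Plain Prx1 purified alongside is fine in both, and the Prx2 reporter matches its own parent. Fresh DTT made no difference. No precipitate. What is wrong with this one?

Most likely the fluorescent proteins are disrupting Prx1 assembly. Chaperone activity depends on oligomers, and decamers also support efficient peroxide turnover, so one defect explains both. Prx2 tolerating the layout doesn't guarantee that Prx1 will. Alternatively, the C-terminal fusion obstructs the tail carrying the resolving cysteine.

Compare reduced reporter and plain Prx1 at matched molarity by size exclusion, ideally with MALS. Expect roughly 150 kDa for reporter dimers and 760 kDa for decamers.

If it has a larger share of small species, try flexible linkers of 15 to 20 residues, or coexpress excess untagged Prx1 to relieve crowding. Then repeat the sizing and both assays to see whether activity returns with assembly. If decamers form normally, make both single fusions to find the offending end. Use monomeric A206K fluorophores throughout.

Should neither end tolerate a fusion, use small dyes attached through a short peptide tag.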